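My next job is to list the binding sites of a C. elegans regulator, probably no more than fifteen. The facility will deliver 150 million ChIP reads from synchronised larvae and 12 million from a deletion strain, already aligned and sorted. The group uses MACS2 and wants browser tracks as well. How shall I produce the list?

I'll be comparing a big dataset with a small one. Letting software divide away the difference isn't necessarily the same as starting with similar amounts, and may change what gets detected. At over twelve to one, I could hand back only half the sites and call that complete. The loss has no established explanation and is known from one factor in early MACS2, so I'll measure it.

I won't treat built-in scaling as subsampling. Before removing duplicates, I'll make five random 15-million-read subsets, and call these and the full file against the deletion at defaults. If the full file gives fewer peaks, the subsets win.

For completeness, I'll repeat the subset calls at p = 0.001, with `--scale-to large --nomodel` and my cross-correlation fragment length as `--extsize`. I'll keep whatever consistently passes an irreproducible discovery rate of 0.01 across all pairs, and check it against the default subset lists.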